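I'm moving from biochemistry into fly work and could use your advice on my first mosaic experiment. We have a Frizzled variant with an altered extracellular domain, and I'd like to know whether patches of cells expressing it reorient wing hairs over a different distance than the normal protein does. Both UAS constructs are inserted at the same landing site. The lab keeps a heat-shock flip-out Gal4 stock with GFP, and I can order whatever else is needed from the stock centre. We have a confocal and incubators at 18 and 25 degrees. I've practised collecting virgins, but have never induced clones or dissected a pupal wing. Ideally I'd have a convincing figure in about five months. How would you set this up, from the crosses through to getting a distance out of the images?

Cross flip-out virgins to males carrying each UAS construct, plus UAS-lacZ as a baseline, at 25 degrees. Check that your stock includes hs-FLP. Heat-shock larvae two to three days after egg laying in a 37 degree water bath, trying 5, 10 and 20 minutes to get a few isolated clones per wing.

Collect white prepupae and age them about 32 to 34 hours at 25 degrees, until hairs emerge. Open the pupae, fix in 4% formaldehyde for 30 to 60 minutes, then peel the cuticle off the wings, which is easier after fixation. Stain with phalloidin, avoiding methanol, and anti-E-cadherin for cell outlines. Take apical confocal stacks. Neighbouring hairs should point away from clones overexpressing normal Frizzled, so reversals are clearest proximally.

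In Fiji, measure hair angles blind, by cell row from the clone edge, matching clone size and position and avoiding veins. Define range beforehand, for example as the last consecutive row deviating over 30 degrees from controls. Aim for 10 to 15 animals per genotype across three crosses, treating animals as replicates.

Allow six weeks for practice, eight for collection and the rest for analysis and repeats. Compare junctional Frizzled staining too, because a shared landing site doesn't guarantee equal protein. If expression distorts the wings, use 18 degrees and roughly double the developmental times.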